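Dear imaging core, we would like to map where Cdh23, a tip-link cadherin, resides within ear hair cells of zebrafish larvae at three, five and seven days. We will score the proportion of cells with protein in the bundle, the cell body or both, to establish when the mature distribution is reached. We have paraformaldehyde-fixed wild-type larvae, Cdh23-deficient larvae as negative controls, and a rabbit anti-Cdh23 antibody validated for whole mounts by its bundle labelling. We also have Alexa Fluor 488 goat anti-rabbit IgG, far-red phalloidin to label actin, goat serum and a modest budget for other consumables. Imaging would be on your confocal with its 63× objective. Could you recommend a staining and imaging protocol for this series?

Your scoring needs protein to be detectable in both compartments, and the antibody has only proved itself in one. Tip links concentrate Cdh23 into tiny spots. A cell body of roughly 200 cubic micrometres spans a few thousand confocal volumes, so 2,000 molecules there would average about one per volume, while just 200 in the bundle could give ten or more per volume. The body could therefore hold most of the protein and still be scored as empty.

Concentration in the Golgi or vesicles might rescue that signal, but bundle labelling gives no assurance of it. More laser power would brighten autofluorescence too. Nonspecific staining worries me less because your deficient larvae will reveal it, although they cannot reveal a missed pool.

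Access pushes in the same direction. Antibodies must cross more tissue as larvae grow, so fading somatic staining could imitate maturation. Phalloidin is about a hundredth the mass of IgG and cannot vouch for its penetration. I think ordinary secondary staining carries a substantial risk of false bundle-only scores, so I would spend your budget on peroxidase-conjugated anti-rabbit and green tyramide.

Process all ages together with age-matched deficient larvae. Permeabilise in about 2% Triton overnight, avoiding methanol to preserve phalloidin binding. Quench endogenous peroxidase, block in 5% goat serum, and incubate overnight at 4 °C with each antibody, washing thoroughly. Develop with tyramide, then add phalloidin.

In a pilot, try 5, 15 and 30 minutes of development, and fix the time that best separates wild-type from deficient cell bodies. Stain a few siblings of each age with an antibody to a cytoplasmic hair-cell marker, such as parvalbumin, to confirm access.

Image the same sensory patch at 63×, with sequential channels, a one Airy unit pinhole and 0.3 micrometre steps through entire cells. Score about ten larvae per age against the deficient background, treating each larva as a replicate. Amplification distorts brightness ratios, so use this tyramide protocol to score presence in each compartment and report when those proportions level off.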